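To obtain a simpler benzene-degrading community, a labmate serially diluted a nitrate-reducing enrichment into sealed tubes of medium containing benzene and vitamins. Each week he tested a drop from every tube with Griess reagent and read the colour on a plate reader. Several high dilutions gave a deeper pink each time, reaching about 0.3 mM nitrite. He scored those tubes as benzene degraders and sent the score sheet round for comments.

The colour establishes only nitrate reduction, and these tubes have probably used little or no benzene. After heavy dilution, other organisms can make this much nitrite first, apparently from vitamins, although that source is unproven. Benzene use tends to arrive later, as nitrite accumulation slows. He should score tubes by benzene loss, measured by gas chromatography against uninoculated tubes, and keep incubating those that have not started. Matching dilutions without benzene, and others without vitamins, will help reveal what feeds the colour. He should not convert absorbance into benzene consumed.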